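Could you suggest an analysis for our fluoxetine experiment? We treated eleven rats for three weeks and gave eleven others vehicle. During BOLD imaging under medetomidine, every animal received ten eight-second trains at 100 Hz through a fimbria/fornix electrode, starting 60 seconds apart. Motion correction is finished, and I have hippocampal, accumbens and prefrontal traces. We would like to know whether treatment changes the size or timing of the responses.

Identical fimbria/fornix stimulation produces a long-lasting first hippocampal response in only about half of rats, and those animals still respond differently many trains later. Afterdischarges are the probable cause, although the evidence is indirect and from small groups. With eleven rats per arm, chance imbalance typically shifts a pooled comparison by about a fifth of the gap between states.

1. Have someone mask the treatment codes. Scale hippocampal traces to their initial baselines, keeping slow components.
2. Measure how long each first response takes to recover. If two clusters appear, put the cutoff between them and assign that session's state to all three regions.
3. Convert each response to percent change from the 12 seconds before it. Average trains five to ten per rat, and inspect train one separately.
4. Fit amplitude ~ treatment × state, and repeat for time to peak. If only the prolonged class is large enough, restrict the test and conclusions to it.
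5. Give state counts and the all-rat result, since fluoxetine might affect afterdischarge probability and bias the split comparison.
6. Check that splitting reduces the spread and that borderline sessions don't decide the answer.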